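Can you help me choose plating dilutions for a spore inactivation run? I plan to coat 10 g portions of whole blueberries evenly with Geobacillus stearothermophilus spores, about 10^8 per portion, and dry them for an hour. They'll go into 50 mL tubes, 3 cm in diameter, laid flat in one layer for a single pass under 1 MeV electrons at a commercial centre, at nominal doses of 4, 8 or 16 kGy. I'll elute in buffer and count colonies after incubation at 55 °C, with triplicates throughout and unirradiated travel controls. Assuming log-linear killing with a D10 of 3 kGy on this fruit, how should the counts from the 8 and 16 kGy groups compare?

Expect similar, high counts, roughly 10^7 or more per portion in both groups. Uniform dosing would leave about 2 × 10^5 and 5 × 10^2, but 1 MeV electrons penetrate only about 4 to 5 mm of fruit, less after the tube wall. Blueberries are typically over 10 mm across, so spores on their undersides largely escape, and those survivors dominate both counts. A 10% error in delivered dose would shift killing by only about 0.3 to 0.5 log, which is minor beside this shielding.

For this setup, plate both groups like the travel controls, at 10^-2 to 10^-5. To measure inactivation properly, use 10 MeV electrons or gamma irradiation, with dosimeters above and beneath the berries.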